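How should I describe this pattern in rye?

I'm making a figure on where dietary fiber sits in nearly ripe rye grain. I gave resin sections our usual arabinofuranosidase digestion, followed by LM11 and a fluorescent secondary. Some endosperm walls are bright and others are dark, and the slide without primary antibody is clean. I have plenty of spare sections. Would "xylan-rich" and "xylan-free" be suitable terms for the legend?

Try alkali before using either. Your enzyme removes arabinose but leaves acetyl groups, which probably also obstruct LM11. In differentiated oat, the three or four layers below the aleurone look nearly empty after digestion, yet NaOH makes them label strongly. This rests on qualitative oat images, so check your rye.

Give adjacent sections 30 minutes in 2 M urea and rinse well in PBS. Treat one with buffer, one with arabinofuranosidase and one with NaOH. Start at 0.1 M for 30–60 minutes at room temperature, then find the gentlest conditions where signal levels off without damaging or lifting sections. Rinse until neutral, block in 1% BSA/PBS for 30 minutes, and apply LM11 for at least an hour at room temperature, then overnight at 4 °C. Detect as usual.

Compare each region at the same exposure and build your figure from the NaOH sections. Their signal should vanish with xylanase, and separately with antibody preabsorbed with wheat arabinoxylan. Even then, write "detected" and "not detected", because brightness doesn't tell you the amount.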